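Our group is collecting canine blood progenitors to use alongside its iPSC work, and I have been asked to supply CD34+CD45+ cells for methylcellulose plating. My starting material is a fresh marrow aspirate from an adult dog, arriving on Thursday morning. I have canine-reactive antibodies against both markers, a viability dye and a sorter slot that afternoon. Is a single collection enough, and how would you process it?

Most people would isolate mononuclear cells and sort that afternoon, and that is correct here. Daily bracketing matters when dog iPSCs are differentiated from attached embryoid bodies, because double-positive cells appear around days 6–7 and may be lost by day 9. Your cells come from adult marrow, which maintains progenitors continuously, so there is no brief wave to catch. Separate the aspirate on a density gradient, wash and stain it, and sort live, single CD34+ cells with dim CD45 and low side scatter. Plate them promptly and count colonies after about two weeks.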